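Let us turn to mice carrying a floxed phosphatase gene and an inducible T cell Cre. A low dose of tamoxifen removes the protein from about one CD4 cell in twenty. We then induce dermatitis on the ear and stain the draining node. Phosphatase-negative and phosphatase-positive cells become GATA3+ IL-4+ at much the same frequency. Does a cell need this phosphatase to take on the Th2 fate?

A match like this can mislead when most cells are deleted, because the remaining few may lose their IL-4 supply and fail too. That situation calls for mixed marrow chimeras. Here, however, 95% of the cells are intact, so the deleted cells already sit among plenty of competent neighbors.

Go ahead and use the undeleted cells as controls. Confirm as usual that the challenge worked, run a paired test across mice, and report the confidence interval. If it excludes a meaningful deficit, conclude that the phosphatase is intrinsically dispensable for this response.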